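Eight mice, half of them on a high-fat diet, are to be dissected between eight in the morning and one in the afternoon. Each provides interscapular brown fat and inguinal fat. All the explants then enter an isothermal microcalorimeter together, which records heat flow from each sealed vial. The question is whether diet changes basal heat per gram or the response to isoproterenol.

The usual approach is to keep early samples on ice, but chilling lowers the baseline being measured.

Let B be fresh basal output, S stimulated output, and f the fraction of basal output surviving the wait. The instrument reports fB for untreated pieces. Chilled brown fat still reaches roughly S with isoproterenol, so:

Apparent stimulation = S/(fB).

Ice can bring f down to about one half, even with BIOPS preservation buffer and 45 minutes of rewarming. As f falls, the response looks stronger, so responsiveness cannot vouch for the baseline. Nor can you assume that f is equal across diets and cancels.

The wait must therefore keep f near one. Immerse pieces immediately in 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Both depots keep approximately fresh output at that temperature for up to six hours. Alternate diets during dissection.

Evidence is limited, so estimate f for each depot by including tissue harvested just before loading. Divide held by fresh blank-subtracted basal heat per gram, and report the confidence interval.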